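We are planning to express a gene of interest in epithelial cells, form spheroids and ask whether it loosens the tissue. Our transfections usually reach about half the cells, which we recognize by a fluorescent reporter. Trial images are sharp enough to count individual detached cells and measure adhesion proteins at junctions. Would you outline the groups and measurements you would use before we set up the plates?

Give every transfection a companion set of reporter-only spheroids, grown in their own wells at similar size and efficiency. This matters more than anything else in the design. A transgene can produce its phenotype chiefly in surrounding nonexpressing cells. Taking those cells as the reference can therefore make a gene that loosens tissue appear to hold it together.

Assign each cell a reporter status and a location: interior, edge or detached. With D as the detached share of the cells counted, find D(test) − D(reporter-only) three times. Using every cell gives the overall answer, which you should state first. Using negatives from both cultures estimates the response of neighbors. Using positives from both gives the response of expressers in that environment.

Make the same subtractions for junctional E-cadherin, comparing equivalent locations under fixed imaging settings, without scaling to adjacent negatives. Include vimentin and N-cadherin, because a partial mesenchymal transition can leave E-cadherin in place.

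Let pilot variability between transfections determine replication. Before claiming action on neighbors, verify that labeled, never-transfected cells respond when mixed in, since apparent negatives may express faintly.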